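Dear colleague,

A fly neurobiologist would naturally assume that a fixed neuron with all its branches in place is a faithful copy of the living one. Yet certain clock neurons lose their slender terminal projections in fixative, probably because these are too flimsy to be secured, and counts come out low.

Someone imaging DNA might likewise trust a fixed nucleus to hold its dimensions. Plunge it into the acid needed for some blinking dyes, though, and it can lose over a third of its volume. Nobody knows why. Both people would be accurately measuring something that their own protocol had altered.

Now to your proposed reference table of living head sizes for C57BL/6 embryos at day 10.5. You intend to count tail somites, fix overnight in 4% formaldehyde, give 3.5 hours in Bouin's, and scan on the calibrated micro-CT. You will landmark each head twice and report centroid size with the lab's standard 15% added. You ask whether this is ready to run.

Your first measurement also comes after the chemistry, so any change common to all the specimens will be invisible. A handsome head proves as little as those intact branches, and your landmarks may draw together as points in the nucleus do. I suspect that your table would run low.

This schedule can take 26–27% off linear size, more than the conventional 10–20%. Even with your addition, you could be about 15% short. The provisional correction is to divide by 0.735, with no cube root.

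Other labs have had mixed results, so please calibrate first. Split a litter between your protocol and overnight 4% formaldehyde with 5% glutaraldehyde, since such mixtures lose only about 2–8%. Photograph each embryo submerged when fresh, fixed and scanned, and divide the processed mean sizes by the fresh mean. Then examine shape separately, as even a head that keeps its size can warp during a scan in air.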